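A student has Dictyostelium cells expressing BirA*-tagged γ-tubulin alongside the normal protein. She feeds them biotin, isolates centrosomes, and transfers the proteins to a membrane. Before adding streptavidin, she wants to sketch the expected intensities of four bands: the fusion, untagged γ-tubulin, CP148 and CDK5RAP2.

To contribute signal, a molecule must be present, encounter activated biotin, and react with it. These requirements multiply:

signal ≈ local amount × proximity factor × ability to accept biotin.

Distance favors both γ-tubulin forms, but Dictyostelium γ-tubulin has a very small final factor. That dims its own bands without stopping the attached enzyme. She should therefore draw CP148 and CDK5RAP2 strong, the fusion weak, and untagged γ-tubulin essentially absent. This order is only qualitative.

The same reasoning gives a test for any missing partner: make it the bait. Faint self-labeling amid strongly labeled neighbors suggests a poor substrate.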